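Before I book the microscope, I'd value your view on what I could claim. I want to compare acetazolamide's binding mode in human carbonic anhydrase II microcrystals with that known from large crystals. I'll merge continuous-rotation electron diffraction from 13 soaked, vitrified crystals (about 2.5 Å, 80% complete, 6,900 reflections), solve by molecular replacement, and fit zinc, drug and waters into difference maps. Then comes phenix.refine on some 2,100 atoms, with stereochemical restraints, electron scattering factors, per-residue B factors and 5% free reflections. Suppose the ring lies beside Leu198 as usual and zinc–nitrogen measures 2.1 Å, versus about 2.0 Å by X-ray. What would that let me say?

I'd start with how much information you have. About 2,100 atoms means 6,300 coordinates, plus roughly 260 B factors, against some 6,550 working reflections. That is about one observation per parameter, so the restraints do a good deal of work, as is normal at 2.5 Å. As a rough estimate, individual positions will be uncertain by a few tenths of an ångström, and somewhat more along any poorly sampled direction.

Could a different starting model or random seed then give you a different answer? It could easily move the zinc–nitrogen distance by a tenth of an ångström or twist the ring slightly. But changing the binding mode would mean pulling the sulfonamide off the zinc or moving the ring by ångströms to another part of the pocket. Acetazolamide is small and fairly rigid, the funnel around the zinc is narrow, and you are placing the drug in difference density that can distinguish changes on that scale. Variation between refinement runs is therefore too small to alter the pose you would report.

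That same scale settles the distance comparison. Your 2.1 Å and the X-ray value of 2.0 Å differ by less than your uncertainty, and both describe direct coordination. There is no lengthening to explain. If you restrain that bond, give the target in your methods, since the refined value will partly reflect it. The main evidence is the density placing the sulfonamide at the zinc and the ring beside Leu198.

So I would book the microscope. With that result, you could say that acetazolamide adopts the same binding mode in microcrystals as in large crystals, within the precision of a 2.5 Å structure, with its sulfonamide coordinating zinc, its ring beside Leu198 and a zinc–nitrogen distance indistinguishable from the X-ray value.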